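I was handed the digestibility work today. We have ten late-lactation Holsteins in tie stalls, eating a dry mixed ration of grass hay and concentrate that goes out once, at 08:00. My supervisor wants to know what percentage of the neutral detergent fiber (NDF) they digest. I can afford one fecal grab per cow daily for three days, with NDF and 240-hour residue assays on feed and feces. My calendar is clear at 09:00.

I should collect at 16:00, eight hours after feeding. Fecal uNDF240h, the indigestible residue, tends to be lowest during the first four hours and near its peak around twelve, taking calculated digestibility with it. Three 09:00 visits would just repeat an underestimate. With more money, I could average 12- and 24-hour samples.

I'll use dry matter concentrations in 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. The timing evidence is slim, so I'll request round-the-clock composites from a few cows as a check.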